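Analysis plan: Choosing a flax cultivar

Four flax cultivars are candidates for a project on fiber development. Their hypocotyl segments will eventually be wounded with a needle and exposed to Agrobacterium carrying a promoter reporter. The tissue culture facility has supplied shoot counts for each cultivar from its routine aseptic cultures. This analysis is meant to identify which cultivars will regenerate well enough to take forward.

No cultivar will be excluded on the facility's counts, since uninoculated tissue does not necessarily give the highest yield. Limited evidence in immature camelina embryos suggests that inoculation, ineffective by itself, can about double regeneration after wounding. Flax may instead lose shoots, so we will borrow no multiplier. Each cultivar will receive wounding, inoculation, both, or neither, in at least three dishes of 20 segments per treatment, with identical Timentin and no selection. We will test the interaction using dishes as replicates and rank cultivars by shoots per starting segment under the combined treatment.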